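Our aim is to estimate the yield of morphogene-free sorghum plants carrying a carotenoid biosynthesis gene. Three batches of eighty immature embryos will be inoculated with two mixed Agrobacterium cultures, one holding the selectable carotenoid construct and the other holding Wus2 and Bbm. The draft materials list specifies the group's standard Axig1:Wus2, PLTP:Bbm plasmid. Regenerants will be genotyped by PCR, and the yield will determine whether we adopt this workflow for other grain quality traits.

Replace the listed morphogene plasmid with one in which PLTP drives Wus2 as well as Bbm. The desired plants arise from cells lacking morphogenes, so surrounding cells must produce enough WUS to stimulate them. The weak Axig1 promoter serves single-vector transformation, but here it could give zero yield and lead us to reject a workable approach. Since the promoter's role is probable rather than established, the first batch will include additional embryos given the original plasmid. The adoption decision will use only independent, morphogene-free events per embryo obtained with PLTP:Wus2.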